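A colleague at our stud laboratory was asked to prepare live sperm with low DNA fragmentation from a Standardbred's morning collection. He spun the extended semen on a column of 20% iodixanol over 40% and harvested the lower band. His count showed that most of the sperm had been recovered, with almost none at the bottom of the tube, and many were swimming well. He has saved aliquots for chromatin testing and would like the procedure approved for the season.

The nearly empty tube bottom is the telling detail. Dead and fragmented sperm are denser than intact ones, but they still float on 40% iodixanol, so he has harvested them too. His aliquots will probably show little improvement in fragmentation.

The procedure needs a 30% layer (1.163 g/ml), in which good sperm rise and damaged sperm sink. He should dilute gel-free semen 1:1 in warm extender, then 1:1 in 60% iodixanol. Two milliliters of this go over 2 ml of 40% and under 2 ml of 20%. After a room-temperature spin at 1,000 × g for 20 minutes, he should discard the largely malformed surface cells and collect the 20%/30% interface without disturbing the band beneath. He should expect to lose about half the sperm, or more if fragmentation is high.

Approval should wait until he has compared each band with unprocessed semen for fragmentation, viability, motility and morphology. The approach rests on small portions of semen from few horses, and its effect on pregnancy rates is unknown.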